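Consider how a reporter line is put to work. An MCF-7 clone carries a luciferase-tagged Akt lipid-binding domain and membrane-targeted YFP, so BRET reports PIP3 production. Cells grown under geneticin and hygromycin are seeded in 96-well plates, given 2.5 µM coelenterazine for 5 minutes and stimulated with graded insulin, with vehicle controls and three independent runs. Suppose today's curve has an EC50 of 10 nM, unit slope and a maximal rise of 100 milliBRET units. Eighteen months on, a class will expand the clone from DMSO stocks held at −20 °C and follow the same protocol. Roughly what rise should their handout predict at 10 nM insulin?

A frozen clone keeps its properties because, below roughly −130 °C, the remaining liquid sets to a glass and damaging chemistry almost stops. DMSO protects cells on the way down, but it cannot replace that cold. At −20 °C, the cells sit in a concentrated, unfrozen solution of salts and DMSO while ice crystals grow and membranes deteriorate. Viability is typically lost over days to weeks.

We might wonder whether thawing will shift sensor expression or insulin sensitivity a little, but after eighteen months at this temperature we should expect few or no living cells. Any rare survivors could not be assumed to reproduce today's curve.

On that curve, 10 nM is the EC50, so the rise is half of 100, or 50 milliBRET units. We cannot promise the class that figure from these stocks, because they will probably have no culture to assay. We should bank healthy cells in liquid nitrogen now, then recover a vial under selection and confirm the curve before the course. With that change, the handout can predict roughly 50 milliBRET units.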